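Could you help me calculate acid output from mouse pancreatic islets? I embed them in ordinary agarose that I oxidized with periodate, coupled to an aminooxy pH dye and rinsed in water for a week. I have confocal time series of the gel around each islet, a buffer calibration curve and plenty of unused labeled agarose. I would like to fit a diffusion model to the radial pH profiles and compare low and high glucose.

These profiles arise from all the dye present, attached or free, and a week in water can leave much of it free to move and distort your fitted fluxes.

First, fully dissolve your unused agarose in DMSO, precipitate it with acetone and leave it in fresh acetone overnight. Rinse, dry and cast a cell-free gel. Because clean rinses cannot establish purity, photobleach several small spots and follow them for about 500 seconds, one for 1–2 hours. Repeat the purification until nothing recovers. If your original material shows recovery, collect new islet profiles before fitting.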